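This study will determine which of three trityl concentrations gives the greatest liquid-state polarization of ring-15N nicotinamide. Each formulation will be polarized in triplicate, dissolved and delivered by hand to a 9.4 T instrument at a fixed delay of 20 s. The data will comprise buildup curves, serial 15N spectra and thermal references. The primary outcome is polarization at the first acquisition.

Only runs transferred in ordinary water at a measured pH of 12–13, set with NaOH, will enter the primary analysis. Neutral runs would mostly reflect rapid low-field relaxation and obscure formulation differences. The threshold lies far above the pKa because lifetime continues to rise into strong base. No transfer magnet or protective additive will be used. D2O is excluded, as it does not preserve neutral samples and can depress T1 and polarization in alkaline ones. Since findings differ among laboratories, pilot dissolutions at pH 7, 9 and 13 will test this choice.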